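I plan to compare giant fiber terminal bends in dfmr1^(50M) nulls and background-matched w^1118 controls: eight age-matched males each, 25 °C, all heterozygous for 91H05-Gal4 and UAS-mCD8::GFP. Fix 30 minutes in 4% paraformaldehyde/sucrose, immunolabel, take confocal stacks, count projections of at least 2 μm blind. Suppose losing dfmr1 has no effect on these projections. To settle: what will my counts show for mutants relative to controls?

If dfmr1 has no effect on these projections, a difference could only come from something else that separates your groups, either in the neurons or in how well you see them.

One candidate is the label itself. Gal4 and a membrane-targeted GFP can perturb neurons at high expression, and could conceivably add small protrusions. However, both groups carry one copy of the same driver and reporter, so any such effect should shift both baselines together. To create a difference, the transgenes would have to act substantially differently in the nulls. Nothing here suggests that, and single-copy mCD8::GFP is generally well tolerated, so I would not expect it to matter.

Another is detection. FMRP regulates translation, so reporter brightness might differ somewhat between genotypes, making thin processes easier to see in one. That difference would need to be large enough to push a good share of real projections below visibility. With an immunolabelled membrane marker on a large, identifiable axon and a 2 μm cutoff well above confocal resolution, modest brightness differences should change few calls. Any shrinkage or loss of fine processes during fixation should likewise affect both groups alike, and you have already matched background, age, sex and temperature.

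Under your assumption, you should see about the same number of projections per terminal bend in mutants and controls, with overlapping distributions and a mutant-to-control ratio near one. The counts need not be zero, since normal terminals can bear small projections, and the means of eight flies will differ a little by chance in either direction. Nothing in this design should produce a systematic excess or deficit in the mutants, so you can run it as planned.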